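A lifespan researcher would naturally assume that a highly significant slowing of aging will recur in the next cohort. Yet the survival benefit can recur while its split between slower aging and lower baseline mortality changes sharply, probably because fitted parameters compensate for each other as husbandry shifts death times. Intervals from one cohort leave out differences between cohorts.

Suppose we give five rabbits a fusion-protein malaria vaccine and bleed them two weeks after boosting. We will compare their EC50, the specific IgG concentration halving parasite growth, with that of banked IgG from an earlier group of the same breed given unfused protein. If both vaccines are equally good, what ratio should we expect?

| Lifespan work | Vaccine work |
|---|---|
| One animal cohort | One rabbit study |
| Fitted aging rate | Potency per microgram |
| Misclassified treatment | Misranked vaccine |

Don't count on a ratio near one. The pattern is shared, though the cause in rabbits is unknown: on slender evidence, identical vaccination can give a two- to threefold difference in either direction. Matching breed is no proven protection.

Reassaying banked IgG cannot erase this, so immunize a fresh unfused-protein group, randomized from the same batch as the fusion group and negative controls. Take the ratio from concurrent animals only. Check banked samples against their original values for measurement drift and, if those agree, against the fresh comparator for cohort or lot effects.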